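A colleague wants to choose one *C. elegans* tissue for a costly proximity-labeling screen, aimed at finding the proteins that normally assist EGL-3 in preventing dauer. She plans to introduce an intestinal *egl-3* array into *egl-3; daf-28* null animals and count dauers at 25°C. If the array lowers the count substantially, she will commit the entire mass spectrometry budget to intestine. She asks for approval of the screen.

The screen depends on choosing the right tissue, and the proposed test cannot make that choice. Expect the intestinal array to reverse most of the defect. A neuronal array does so too in this assay, and one aimed at muscle gives partial rescue although muscle normally lacks EGL-3. Her rule could end up selecting whichever tissue she tried first, yielding a protein list unrelated to the enzyme's normal role in dauer.

This breadth is known from one assay and isn't established at native enzyme levels. Other labs obtain different patterns, including full rescue from one cell group and none from another, so she should check her own strains as follows.

1. Keep the *daf-28* background and 25°C, which expose the defect, and limit conclusions to that background.
2. Express EGL-3 separately in intestine, muscle and the neurons that make INS-4 and INS-6. Confirm each construct through a co-transcribed fluorescent reporter.
3. Score two or three independent lines per construct, each against its own non-transgenic siblings. Muscle counts as a test tissue like the others.
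4. If rescue is limited to neurons, carry them forward as the candidate. If it is broader, record which transgenes suffice, and carry forward both neurons and intestine if they rescue, as both normally express the gene.
5. Remove native EGL-3 from each candidate tissue and score dauer again, with single-copy rescue alongside. This is the best next experiment, though it has no established record in this assay. A removal without effect may reflect redundancy, in which case removal from both tissues is worth trying.

Broad rescue would not justify redirecting the screen toward extracellular partners. Cleavage by secreted enzyme is only one possibility, along with local processing of other insulins and neuronal leak below the reporter's detection limit.

I recommend approving the strain construction now and releasing the mass spectrometry funds for the tissue or tissues where removal increases dauer formation.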